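Ribosome-stalling drugs are meant to hold the cell's protein factories still, so that researchers can see which proteins sit beside them. Yet strong or prolonged treatment can make a partner's signal fade, probably because the cell responds by halting the start of translation.

Plasmids, likewise, are meant simply to supply a gene. Primary blood vessel cells often express them poorly, probably because they detect foreign DNA and mount an immune response against it. In both cases, a preparatory step seems to alter the cells it was supposed to leave intact.

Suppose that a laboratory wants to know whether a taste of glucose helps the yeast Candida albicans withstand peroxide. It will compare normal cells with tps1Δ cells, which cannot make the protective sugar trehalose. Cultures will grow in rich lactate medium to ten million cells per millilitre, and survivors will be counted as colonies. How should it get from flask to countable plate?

Some liquid must dilute those cells ten-thousandfold, and living cells can be changed by even so dull a step. The liquid stands where the drug and the DNA stood, with colony number as the vulnerable readout. The mechanism differs, however, so no signalling inhibitor is called for. In the customary phosphate-buffered saline, this mutant loses viability within 20 minutes, apparently because water rushes in. Deaths in the tube would be mixed up with deaths from peroxide.

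Dividing by an untreated control is no guarantee. It works only if treated and untreated cells survive dilution equally, and otherwise protection may be exaggerated or concealed.

The laboratory should first hold each strain, under each treatment, in saline, growth medium and 1 M sorbitol for 20 minutes, or its longest handling time, and compare colony counts. Unless sorbitol performs poorly against medium, it should serve for every wash and dilution. Four transfers of 100 µl into 900 µl, promptly plated, give about 100 colonies per 100 µl. Stressed samples need the earlier dilutions plated too.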